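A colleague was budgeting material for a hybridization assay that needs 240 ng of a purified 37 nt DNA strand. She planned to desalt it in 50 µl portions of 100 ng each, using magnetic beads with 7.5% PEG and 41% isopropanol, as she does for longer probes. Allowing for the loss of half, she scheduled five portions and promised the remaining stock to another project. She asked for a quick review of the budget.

The usual approach applies one loss allowance to every oligo, but SPRI bead recovery falls sharply with length. Her conditions retain most of a 58-mer and only about a tenth of a 37-mer. Five portions would therefore supply roughly a quarter of what the assay needs.

She should change the binding conditions before revising the budget. With PEG at 7.5%, this strand needs around 48% isopropanol just to reach her assumed yield, while 51% should return about four-fifths.

The final volume equals the sample volume divided by (0.625 minus the isopropanol fraction), giving 435 µl per portion at 51%. Bead suspension containing 20% PEG and 2.5 M NaCl makes up 37.5% of that, or 163 µl, and pure isopropanol contributes 222 µl.

Required input is the target divided by fractional recovery: 240/0.8, or about 300 ng. Four portions leave a margin.

Her beads may behave differently. Before giving away stock, she should compare input and eluate by fluorometry at 51% and three points either side, then budget from her own recovery.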